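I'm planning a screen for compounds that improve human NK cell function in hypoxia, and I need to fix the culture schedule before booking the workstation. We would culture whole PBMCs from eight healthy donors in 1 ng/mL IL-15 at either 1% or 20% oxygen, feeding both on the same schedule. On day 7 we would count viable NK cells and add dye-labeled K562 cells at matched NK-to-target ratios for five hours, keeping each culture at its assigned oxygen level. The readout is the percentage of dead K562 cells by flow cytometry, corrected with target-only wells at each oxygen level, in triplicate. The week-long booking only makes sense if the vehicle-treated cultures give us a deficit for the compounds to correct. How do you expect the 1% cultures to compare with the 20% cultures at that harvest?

IL-15 at 1 ng/mL is about 80 pM, enough to keep many NK cells alive but only a modest stimulus for growth. Over a week, the cells have to keep replacing granzyme B and perforin, and low oxygen should restrain the mitochondrial metabolism and mTOR signaling that support this. A few hours of hypoxia might leave existing granules intact, but seven days allows plenty of time for those stores to diverge.

The cells may also see considerably less than 1% oxygen. Medium at that setting holds about 10 µM, and diffusion through 3 mm delivers at most about 1 pmol per second to each square centimeter. A million settled PBMCs could consume that much or more. At 20%, the supply is twenty times larger, so crowding would probably deepen your deficit, and could turn it into a near-anoxic injury that compounds struggle to rescue. Glucose exhaustion worries me less, since lightly stimulated cells at a million per mL should use roughly a millimolar per day, which ordinary feeding covers.

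Could the comparison hide or fake a difference? Poorer NK survival will reduce your yield, but matching viable NK cells to targets removes its direct effect on killing. Selection for hardy survivors could narrow the gap, though I doubt it would close it. Your target-only wells account for K562 death caused by hypoxia itself, and keeping the assay at the assigned oxygen level prevents recovery during those five hours. Monocytes and T cells may influence the NK cells, but that is a legitimate part of a PBMC model. Eight paired donors should reveal a deficit large enough to screen against.

I expect the 1% cultures to contain fewer viable NK cells and to kill a smaller percentage of K562 cells at matched ratios. I am fairly confident of the direction, and much less sure of the size. Book the week, and keep the cultures sparse and shallow, at the same density and depth throughout the screen, so that oxygen at the cells stays reasonably near your setting.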